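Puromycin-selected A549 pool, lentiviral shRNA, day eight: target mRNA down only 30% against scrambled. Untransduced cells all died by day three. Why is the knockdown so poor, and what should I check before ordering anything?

Most likely the hairpin is simply weak. Your selection worked, but puromycin resistance only shows that the vector is there, and eight days is ample for mRNA to fall.

Check the qPCR first, since that's quickest. Run a no-RT control, use two reference genes, and try any other exon-spanning primers you have, ideally flanking the target site. Genomic DNA or lingering cleavage fragments can hide knockdown, and Cts above about 32 make it hard to measure. Include parental cells in case the scrambled control shifts your gene.

Next, confirm that the hairpin matches the isoforms A549 expresses, and sequence the plasmid. Check on the map that it isn't a doxycycline-inducible vector.

Low expression is the other possibility, especially if most cells died during selection, leaving single-copy survivors. Transduce again with three to five times more virus, alongside a validated hairpin if you can borrow one, and collect RNA on days four and eight. Improvement with dose points to expression. Knockdown that fades, particularly with slow growth, suggests the cells need the gene, so work early or go inducible. Blot too if you have an antibody, as protein sometimes falls further than mRNA.

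If it stays near 30%, order four or five new hairpins and keep the best two, or use CRISPRi if the target is a nuclear RNA.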